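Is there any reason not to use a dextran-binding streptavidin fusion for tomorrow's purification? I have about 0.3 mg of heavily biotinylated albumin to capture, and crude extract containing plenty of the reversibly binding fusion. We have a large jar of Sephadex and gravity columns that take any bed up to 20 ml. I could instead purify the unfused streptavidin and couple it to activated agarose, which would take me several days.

Your columns take up to 20 ml, so bed volume is not scarce. Fusion resins can hold so little ligand that amine-coupled agarose binds about twice as much per millilitre, but that matters when the bed size or column number is limiting. You can simply pack enough. Go ahead with the fusion, which purifies and immobilizes itself from extract in one step. Allowing roughly 0.25 mg/ml at half saturation, a 2 ml bed should cover your sample with a margin. That figure is approximate, so check the flow-through and eluate.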